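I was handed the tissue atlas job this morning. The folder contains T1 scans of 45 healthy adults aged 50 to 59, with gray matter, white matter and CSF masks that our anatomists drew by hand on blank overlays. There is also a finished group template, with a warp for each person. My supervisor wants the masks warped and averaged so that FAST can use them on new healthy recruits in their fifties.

What could survive into these averages? Any error that the masks have in common will, so I need to think about where they came from.

I would worry if they were FAST outputs seeded with standard MNI priors. That seeding can shift the tissue labels even when it only starts the fit, and the shift would pass into my atlas. In that case I would redo the segmentations without priors before averaging anything.

But these were drawn on blank overlays. No automatic segmentation lay underneath, so MNI priors had no way in. The ages match the recruits too. I have nothing to rebuild, and I can do the job as requested.

I'll apply each person's existing warp to their three masks, look over the alignment, and take the voxelwise mean for each tissue. For each recruit, I'll register the atlas to their extracted brain, pass the maps with `-A` and the matrix with `-a`, and set `-P` so that they count in the final labeling. I'll start the warps this afternoon.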